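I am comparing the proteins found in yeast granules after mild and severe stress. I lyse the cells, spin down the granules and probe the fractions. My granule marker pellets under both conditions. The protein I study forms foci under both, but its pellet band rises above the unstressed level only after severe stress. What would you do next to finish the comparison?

The usual first move is to load more pellet or spin harder. Neither will recover protein that has already dissociated in the lysate. Mild-stress associations can be fragile even when the marker stays put, so your blot may be measuring which associations survive handling. I would secure them while the cells are intact.

At the end of stress, take two equal portions of every culture, including an unstressed one. Keep one native. To the other, add about 0.7 ml of 37% formaldehyde per 25 ml, giving 1%, and leave it in ice water for an hour. Stop the reaction with 0.1 M glycine, wash, and fractionate as before. Undo the crosslinks with 20 minutes at 95°C in sample buffer.

Because fixation can trap bystanders, require a higher pellet-to-supernatant ratio than in fixed unstressed cells, with Pyk1 still soluble. Foci together with enrichment seen only after fixation point to a labile association. Support for this approach is narrow, so treat the conditions as provisional and compare every blot with your microscopy.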